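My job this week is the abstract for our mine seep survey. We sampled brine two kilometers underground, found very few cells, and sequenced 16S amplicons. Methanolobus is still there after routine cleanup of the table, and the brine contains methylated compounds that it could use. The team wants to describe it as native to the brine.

I cannot say "native" until I have seen blanks capable of revealing archaea. Methanogens can show up in extraction blanks, and cleanup against published contaminant lists misses them because those lists largely reflect bacterial work. Having suitable food nearby does not settle their origin. I will have our field, extraction, and no-template controls sequenced with the primers that detected Methanolobus, then compare exact variants before filtering. Recurrence in brine with absence from controls earns "probable resident." Similar representation in controls means "possible contaminant." Without such controls, I will write "origin unresolved."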